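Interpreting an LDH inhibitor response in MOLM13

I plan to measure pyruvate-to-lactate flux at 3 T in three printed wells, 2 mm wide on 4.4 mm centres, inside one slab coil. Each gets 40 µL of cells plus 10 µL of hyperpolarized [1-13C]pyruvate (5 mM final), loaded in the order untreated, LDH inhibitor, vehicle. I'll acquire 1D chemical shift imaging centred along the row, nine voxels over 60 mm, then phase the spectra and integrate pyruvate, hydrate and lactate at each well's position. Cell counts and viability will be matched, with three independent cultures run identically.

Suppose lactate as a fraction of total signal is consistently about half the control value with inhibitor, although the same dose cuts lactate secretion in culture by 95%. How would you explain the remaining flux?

Before invoking metabolism, consider whether the wells are resolved. Your voxels are 6.7 mm wide, exceeding the 4.4 mm spacing, and the inhibited well lies between two active controls. With ordinary Fourier reconstruction, each neighbour contributes to the central voxel at roughly 40% weight. Given similar total signals, a well with 5% activity would read about (0.05 + 0.4 + 0.4)/1.8, or 47% of control. Identically arranged replicates would all repeat this error.

The apparent remaining flux is therefore probably mostly lactate signal from the neighbouring wells. To measure any true residual, run the inhibited sample alone, or use voxels of about 2 mm and rotate the well order.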